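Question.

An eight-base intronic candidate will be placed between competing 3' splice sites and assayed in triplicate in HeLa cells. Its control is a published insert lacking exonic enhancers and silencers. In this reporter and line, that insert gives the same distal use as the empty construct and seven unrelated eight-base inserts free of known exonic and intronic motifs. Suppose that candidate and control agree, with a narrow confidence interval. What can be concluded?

Model answer. Equality with one reference can mislead, because a difference conceals whatever both sides share. In engineered malaria parasites, depleting a transport protein can seem harmless because the undepleted control already transports poorly, possibly through incomplete expression. Likewise, an insert screened only for exonic signals can contain an intronic element that suppresses the proximal site, making an equally suppressive candidate appear inert.

That error requires the control to shift splicing. Here it agrees with both the empty construct and a screened panel under the same conditions, and so many unrelated sequences are unlikely to share one activity. The ordinary reading therefore stands. Report that the candidate has no detectable effect on site choice at this position in these cells, with the confidence interval as the limit on its size. No further controls are needed.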